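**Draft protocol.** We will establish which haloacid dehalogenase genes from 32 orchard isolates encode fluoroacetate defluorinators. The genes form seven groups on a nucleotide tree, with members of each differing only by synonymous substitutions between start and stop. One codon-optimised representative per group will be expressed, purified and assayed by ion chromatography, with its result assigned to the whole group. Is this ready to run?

**Comments.** Letting one relative speak for others is risky when untested members differ at positions that influence the trait. In this family, such positions extend beyond the active site into the C-terminus. Shared clades and similarly compact simulated pockets therefore don't establish shared defluorination, and untested homologs are better ranked, provisionally, by a classifier trained on complete assayed sequences.

That problem requires some difference between the proteins. Synonymous substitutions leave every amino acid unchanged, including the tail, so each group encodes a single enzyme. Its representative answers for all members, and the protocol can proceed.

1. Express and purify the seven proteins.
2. Assay each on fluoroacetate and chloroacetate, with the usual positive control and blank.
3. Assign each result to every gene in that group.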